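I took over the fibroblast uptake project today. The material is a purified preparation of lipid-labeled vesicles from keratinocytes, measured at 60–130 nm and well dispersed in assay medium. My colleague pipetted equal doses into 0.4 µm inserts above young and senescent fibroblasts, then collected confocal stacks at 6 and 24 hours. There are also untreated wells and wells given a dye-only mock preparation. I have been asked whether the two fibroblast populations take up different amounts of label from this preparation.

I should analyze the insert plates as they stand, using a standard comparison of background-corrected intensities.

I did pause over the membrane. With living donors releasing unknown carriers, 0.4 µm pores may stop large microvesicles or lipid droplets and make real transfer disappear. In that setting I would want unfiltered conditioned medium alongside. These inserts, though, received dispersed particles no larger than about 130 nm, and the question concerns only those particles. There is no oversized population for another format to recover.

My order of work will be as follows.

1. I will verify that both groups had the same insert type, medium volume, and acquisition settings, with comparable cell coverage and no saturated pixels.
2. I will outline cells without using the lipid channel, so that dim cells are counted too.
3. I will use the stacks to measure internal fluorescence and exclude surface deposits.
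4. I will subtract each population's own untreated background. This could change the answer most, since senescent fibroblasts tend to be more autofluorescent.
5. I will inspect the mock wells. Substantial signal there would mean that leftover dye or dye aggregates could account for some of the apparent uptake.
6. I will calculate both total signal per cell and signal per unit cell volume, because senescent cells are usually larger.
7. I will compare the populations at each time point, treating independent cultures as the replicates and reporting the difference with its uncertainty.

My summary will describe uptake of label from this small-vesicle preparation. It will make no claim about other material that keratinocytes might release.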